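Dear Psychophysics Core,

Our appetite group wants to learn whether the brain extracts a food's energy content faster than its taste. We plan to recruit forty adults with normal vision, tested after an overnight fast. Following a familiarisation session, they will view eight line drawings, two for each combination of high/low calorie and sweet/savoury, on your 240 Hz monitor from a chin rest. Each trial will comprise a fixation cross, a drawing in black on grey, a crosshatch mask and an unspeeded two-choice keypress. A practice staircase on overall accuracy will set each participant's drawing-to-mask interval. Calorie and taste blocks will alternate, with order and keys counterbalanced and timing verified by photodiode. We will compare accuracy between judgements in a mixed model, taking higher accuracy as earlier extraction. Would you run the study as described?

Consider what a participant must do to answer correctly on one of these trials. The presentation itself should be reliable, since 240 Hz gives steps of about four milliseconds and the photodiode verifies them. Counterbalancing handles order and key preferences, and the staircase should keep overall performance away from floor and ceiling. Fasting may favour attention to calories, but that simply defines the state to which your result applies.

What does the participant do when they see nothing? One crosshatch is unlikely to hide eight drawings equally. If the hardest to see are mostly low in calories, someone familiar with the set can learn to answer "low" whenever only the mask appears. That trick gains nothing for taste if those drawings are split between sweet and savoury. Suppose low-calorie items are seen on 20% of trials and high-calorie items on 60%. Calorie accuracy could reach 80% against 70% for taste, with no difference in extraction speed.

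None of your controls would expose this. The staircase tracks pooled accuracy, which conceals a mixture of visible and invisible items. The photodiode confirms what the screen showed, but not what was seen. Counterbalancing moves the keys while leaving the clue intact, and since all forty people view the same drawings, the mixed model could find the artefact highly reliable.

I would first run a present/absent pilot with your mask, half the trials blank and about five intervals spanning chance to ceiling. Calculate d′ for each drawing, then adjust its contrast or stroke width and retest until detection is similar at intermediate intervals. Only then compare the judgements, keeping each drawing's settings identical in both.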